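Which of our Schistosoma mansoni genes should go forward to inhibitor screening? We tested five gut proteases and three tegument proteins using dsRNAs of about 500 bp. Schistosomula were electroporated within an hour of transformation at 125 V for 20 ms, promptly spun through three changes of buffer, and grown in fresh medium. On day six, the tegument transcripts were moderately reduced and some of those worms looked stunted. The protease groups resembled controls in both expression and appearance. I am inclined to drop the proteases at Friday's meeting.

Keep all eight for now, because you have not yet seen what losing those proteases does. Your buffer changes removed the main source of silencing. Very young schistosomula respond to long dsRNA that stays around them, probably by eating it. Pulsing and washing tends to yield 15% knockdown at best for gut genes and roughly 50% for tegument genes, so delivery alone could produce your ranking. Soaking should take both classes beyond 75%.

First, and above all, pilot every gene again without electroporation, leaving about 400 worms in 1 ml with 30 µg/ml dsRNA for the full six days. Use Basch Medium 169 with 5% serum, because heavy mortality in RPMI would swamp any phenotype. Higher doses offer little and eventually harm the worms, so stay at or below 90 µg/ml.

Second, check this explanation locally. It draws on few genes, and other groups have had mixed outcomes. For one protease and one tegument gene, run your present procedure beside soaking alone, pulsing with continued soaking, and pulsing before adding dsRNA. Pair each with irrelevant dsRNA. Your present procedure measures what the pulse achieves unaided.

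Third, calculate replication as approximately 8(s/d)² + 2 independent batches. Here s is the pilot's standard deviation of paired ΔCt differences, and d = −log2(1 − k) for fractional knockdown k. This provides 80% power at two-sided 5% significance. Three or four batches should establish 75% knockdown if s is 0.5, although growth effects may need more.

Fourth, amplify outside each dsRNA's span, because template DNA can survive DNase and imitate surviving message. Assay unrelated transcripts and protease activity, as effective silencing can be invisible under the microscope.

Finally, rank phenotypes only among genes with confirmed depletion. Allow for weaker knockdown, around 40–75%, if you add candidates from other tissues, and reassess delivery before using older parasites, siRNA or new pulse settings. On Friday, list the proteases as unresolved.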